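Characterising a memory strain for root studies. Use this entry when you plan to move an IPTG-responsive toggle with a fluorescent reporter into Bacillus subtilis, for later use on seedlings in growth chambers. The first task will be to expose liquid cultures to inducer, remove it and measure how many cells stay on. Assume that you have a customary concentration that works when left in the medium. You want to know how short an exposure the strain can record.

Test dose and duration together. In E. coli PB103 carrying pTAK117, in LB at 31°C, the customary 2 mM IPTG works continuously but misses a 30-minute pulse, while five times as much switches about a third to a half of cells. A single-dose time course can overestimate that system's minimum more than twofold. This is grounds for checking a Bacillus strain, without assuming the same numbers apply.

1. Split one culture between your customary dose and five times that dose. Expose portions at each for 30 minutes and one, two and four hours. This comparison matters most, because it shows whether apparent slowness depends on concentration.
2. Include uninduced and continuously induced cultures, and pulse a construct without the feedback repressor. These establish the background, confirm induction and help distinguish memory from lingering signal.
3. Wash pulsed cells twice and regrow them without IPTG for three hours. Should the feedback-free construct stay on, try more washing or longer regrowth first.
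4. Monitor growth at both doses, since a concentration that impairs this host may be unsuitable for the root work.
5. Score at least 500 individual cells per condition, with a threshold set from uninduced cells. A threshold based on continuous induction could exclude dimmer cells that have switched.
6. If the higher dose switches cells sooner, cross 1, 2.5, 5 and 10 times the customary dose with 15, 30 and 60 minutes to locate the minimum. Otherwise, try one still higher dose before retaining the customary one.
7. Include the concentrations expected around the roots, and measure persistence under chamber conditions, because those determine what the strain can record in use.

Enter a minimum in the strain record only with its dose, its switched fraction and the time since washout.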